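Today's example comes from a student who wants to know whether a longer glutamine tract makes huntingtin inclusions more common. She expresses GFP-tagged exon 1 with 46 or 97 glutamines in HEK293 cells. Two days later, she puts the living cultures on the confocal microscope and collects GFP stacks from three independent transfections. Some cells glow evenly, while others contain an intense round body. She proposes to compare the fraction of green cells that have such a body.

Before we accept an inclusion count, we should ask what produces the signal. When it comes from an antibody applied to fixed cells, the count can depend on the clone. One monoclonal may outline an inclusion that another fills, and some inclusions may be missed, apparently because epitopes are not equally available throughout. In that setting, we would co-stain for a second epitope before counting.

Her signal, however, comes from GFP in living cells. The label is part of the protein, so nothing has to find an epitope. Her plan is sound, and she should go ahead.

She should keep the acquisition settings constant, fix a size and intensity criterion for inclusions, and score the stacks without knowing which construct they show. For each transfection, she divides the number of green cells with an inclusion by the total number of green cells. Because expression affects aggregation, she also checks that the constructs are expressed at similar levels. She then compares the two fractions, treating each independent transfection as one replicate.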